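A pull-down is meant to measure how much partner protein a bait on beads can catch. I've been reading that, with stringent washes, more bait can stay on the beads when its partner binds. A poorly binding mutant therefore gets divided by less recovered bait, and looks healthier than it is.

Antibody titration on thin brain sections has a related trap. As a good synaptic antibody is diluted, the fraction of spots lying at synapses barely moves, although many synapses drop out of view. Spots vanish everywhere together, possibly because of the image processing. In both cases the manipulation reaches the bottom of the fraction, and the quotient conceals a loss.

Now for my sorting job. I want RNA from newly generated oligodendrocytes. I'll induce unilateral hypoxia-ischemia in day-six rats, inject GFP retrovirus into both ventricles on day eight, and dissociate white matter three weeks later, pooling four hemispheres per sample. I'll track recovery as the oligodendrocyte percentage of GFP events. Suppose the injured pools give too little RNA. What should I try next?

My recovery figure also has a denominator that the experiment can change. GFP events correspond to the retained bait, or to all the stained spots. If they fall along with the oligodendrocytes, the percentage will understate my shortage, and I could waste weeks blaming the extraction kit.

The reading can't tell me the direction, but in this model it's known: the injured side has fewer labelled cells. Stem cells expand, yet the virus mainly enters dividing progenitors, which have probably been depleted just when I inject. Unlike an overdiluted antibody, this may not be cured by adding more reagent.

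So I'll estimate the infectable population by counting labelled cells in sections 48 hours after injection. With R as injured over contralateral, I need about 1/R times the tissue, or eight hemispheres if R is 0.5. That only equalises labelled totals. I'll then multiply endpoint R in white matter by the injured-to-contralateral ratio of oligodendrocyte fractions, and divide my four hemispheres by that product to set the final pool size.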